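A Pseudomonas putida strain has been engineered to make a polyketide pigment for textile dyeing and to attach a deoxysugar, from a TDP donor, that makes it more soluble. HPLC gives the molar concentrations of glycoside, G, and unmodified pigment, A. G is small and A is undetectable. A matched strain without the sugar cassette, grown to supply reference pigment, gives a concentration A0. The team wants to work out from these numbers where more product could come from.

Let T = G + A be total pigment output and c = G/T the converted fraction. Then G = cT. Finding no A shows that c is about one, but says nothing about T.

Declaring sugar supply sufficient quietly assumes that T is independent of the sugar pathway. Yet adding that pathway can itself depress output. Write T = R × A0, which gives:

R = (G + A)/A0, and G = c × R × A0.

Better conversion offers at most 1/c. Recovering lost output offers roughly 1/R, which can be large even when c equals one. This is headroom, not a prediction, and it requires separate calibrations and recovery corrections for the two compounds.

When R is small, therefore, address sugar metabolism first. If the donor derives from TDP-4-keto-6-deoxy-D-glucose, delete competing branches that your sugar does not need, keeping rmlA and rmlB. In E. coli macrolide producers, removing rmlC, wecDE and vioAB can bring gains above tenfold. Extra sugar genes and synthase changes follow.

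Why output falls is unexplained, and Pseudomonas may differ. Identify its own branches and compare G in triplicate cultures before and after deletion.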